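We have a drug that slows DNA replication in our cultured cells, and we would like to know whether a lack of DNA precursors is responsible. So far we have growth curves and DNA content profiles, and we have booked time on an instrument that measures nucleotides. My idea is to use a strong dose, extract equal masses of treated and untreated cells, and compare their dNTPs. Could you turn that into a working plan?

The most important change is what you divide by. A strong dose may kill cells, which retain mass after their nucleotides leak away. Your comparison could then suggest starvation even if the survivors have a surplus.

1. Predict production and consumption separately. If the drug inhibits ribonucleotide reductase, as hydroxyurea does with class I enzymes, expect depletion. If it blocks replication downstream, expect unused dNTPs to accumulate modestly.
2. Test several doses and times, including the weakest treatment that slows replication. Record viability, intact cell counts and DNA content throughout.
3. Harvest the same number of cells from each culture by filtration into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. About 3 × 10¹⁰ cells is enough for *Sulfolobus*, but establish the number for your organism.
4. Measure the four dNTPs and four NTPs in each extract.
5. Compare summed NTPs per intact cell before taking ratios. Some drugs raise NTPs two- to threefold, and a doubling halves the ratio for an unchanged dNTP. Falling NTPs inflate it.
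6. If that sum is stable, calculate R = (treated dNTP/ΣNTP) ÷ (untreated dNTP/ΣNTP) for each dNTP. If it shifts either way, use amounts per intact cell.
7. Read the four results as a set. Increases in most argue against general starvation, while several large decreases suggest restricted supply. One modest decrease might affect forks but does not establish reductase inhibition. As a rough guide, in hydroxyurea-treated *Sulfolobus*, expect dATP, dGTP and dTTP to double or triple relative to NTPs while dCTP falls by as much as half.
8. Present absolute amounts as well, and check for accumulation in early S phase, which can alter average pools.

The evidence is limited and varies between laboratories, and reduced consumption remains a plausible but unproven explanation. Verify the pattern in independent cultures of your own cells.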